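Desthiobiotin is a little tag that lets you catch a molecule on beads. Build it into a probe designed to crosslink to a drug's RNA target, and you can catch so much other RNA that sequencing misses the target. The tag or its linker probably sticks to RNA itself.

Tags can also take something away. Yeast tolerates one on either of two arginine-producing proteins, but tag both and it may need arginine supplied, possibly because the enzymes no longer assemble properly. Whether it adds contacts or weakens them, a label makes a different molecule.

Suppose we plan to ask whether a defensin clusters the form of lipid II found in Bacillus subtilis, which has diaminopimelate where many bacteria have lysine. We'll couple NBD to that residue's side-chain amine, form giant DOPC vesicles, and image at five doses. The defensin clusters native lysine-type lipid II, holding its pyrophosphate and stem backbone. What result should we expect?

We mean to test one change to a binding surface, but we're making two: a different residue and a dye. Like the doubly tagged yeast, the complex might tolerate one and fail with both. We could see no patches at any dose and announce that the defensin discriminates against Bacillus lipid II, when it merely rejects our probe.

The RNA case warns that labels can add binding too, so the direction has to come from knowledge of lipid II. For one stem-engaging defensin, dye on the lysine hides clustering altogether, probably by interference, even though that side chain moves freely in the complex. For diaminopimelate this is a suspicion.

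To settle it, leave both stems bare, put NBD on the far end of each tail, and compare the two lipids at 0.4 mol%. Then repeat without dye, using atomic force microscopy at 1 mol%. A real preference should survive in both experiments.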